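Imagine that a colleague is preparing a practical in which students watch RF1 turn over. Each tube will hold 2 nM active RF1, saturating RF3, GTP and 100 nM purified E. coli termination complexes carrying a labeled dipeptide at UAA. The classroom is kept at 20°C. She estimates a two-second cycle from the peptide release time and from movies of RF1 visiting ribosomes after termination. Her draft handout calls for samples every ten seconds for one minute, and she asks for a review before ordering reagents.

Most people would start as she does, adding up the separately timed steps and choosing samples to fit the total. Here that makes the practical much too short. At 20°C, ribosomes with such a short peptide wait about 30 s from their first RF1 binding until rotation. Release takes only about half a second, and more RF3 will not remove the remainder. Her movies show ribosomes that have already terminated, which skip the delay, whereas each fresh complex in a student's tube goes through it.

Her schedule assumes about thirty cycles in a minute. She should expect about two, with only a few percent of the peptide released. She can rebuild the schedule as follows.

1. Hold the microscope sample at 20°C and start with FRET-labeled ribosomes that still carry peptidyl-tRNA. Use the class buffer, for example Tris-polymix at pH 7.5 with 5 mM magnesium acetate and 4 mM GTP.
2. Begin recording, then add labeled RF1 and saturating RF3. Collect six minutes at 10 frames per second with dyes that outlast the wait.
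3. Average the time from each ribosome's first RF1 binding to rotation, excluding later visits. Add the brief time for RF1 departure to estimate the cycle. Release is already inside this interval.
4. Predict the steady release rate as active RF1 divided by cycle time. A cycle near 30 s gives about 4 nM per minute.
5. Choose samples spanning several cycles while most substrate remains. Five minutes should use roughly a fifth of the complexes.
6. Have students fit the early linear slope and divide 2 nM by it to obtain their cycle time.

The delay falls to about a second at 30°C, so tubes warmed in students' hands will run faster. The revised handout should specify a 20°C water bath, a zero-time blank, and one sample each minute for five minutes.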